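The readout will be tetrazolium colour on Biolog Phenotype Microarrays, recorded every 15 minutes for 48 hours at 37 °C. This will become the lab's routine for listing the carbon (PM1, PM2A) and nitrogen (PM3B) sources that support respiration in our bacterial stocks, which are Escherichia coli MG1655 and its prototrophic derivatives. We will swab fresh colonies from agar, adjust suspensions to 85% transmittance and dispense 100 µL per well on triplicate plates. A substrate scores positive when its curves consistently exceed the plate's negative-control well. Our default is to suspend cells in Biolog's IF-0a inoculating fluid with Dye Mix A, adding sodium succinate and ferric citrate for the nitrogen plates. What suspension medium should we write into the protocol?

The suspension medium must keep cells able to respire while withholding the nutrient under test. Biolog's standard Gram-negative procedure assumes an organism that needs no growth factors, tolerates the tetrazolium dye, reduces it during aerobic respiration and, on nitrogen plates, can use succinate as its carbon source.

The first possible difficulty is a missing nutrient, which would make usable substrates appear negative. These stocks are all prototrophic, so they need no amino acid or vitamin supplement. MG1655 does have a mild pyrimidine limitation from its rph-1 allele, but it still grows in unsupplemented minimal medium, and the score depends on exceeding a control over 48 hours rather than on reaching a maximal rate. Adding uracil would also put a potential nitrogen source into every PM3B well.

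The next is the dye. Dye Mix A is intended for Gram-negative bacteria such as E. coli, and aerobic incubation at 37 °C suits this organism, so neither the chemistry nor the conditions are being stretched.

On the nitrogen plates, MG1655 respires succinate readily, and neither succinate nor ferric citrate contains nitrogen. A derivative could be prototrophic yet defective in succinate use, which would give misleading negatives across PM3B. However, that failure would be evident in data already being collected, since PM1 includes a succinate well and PM3B includes an ammonia well. It does not justify changing the medium for every stock.

Finally, nutrients carried over from the agar, or stored within the cells, could produce colour without the test substrate. Swabbed colonies diluted to 85% transmittance bring little material with them, and the same suspension enters the negative-control well, so the scoring rule accounts for that background. Triplicate curves further guard against calling an isolated fluctuation positive.

The strains and the purpose therefore fit the conditions for which the standard medium was designed. The protocol should specify IF-0a with Dye Mix A for PM1 and PM2A, and the same fluid with sodium succinate and ferric citrate at Biolog's recommended concentrations for PM3B, exactly as proposed.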